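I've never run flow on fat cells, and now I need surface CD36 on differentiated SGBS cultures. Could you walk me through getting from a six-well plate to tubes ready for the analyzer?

Lift the cells gently, stain them live and wash as little as possible. Adipocytes are fragile, and while many SGBS cells pellet, the fattest may float, so keep both fractions at every spin. Allow one well per sample, plus two or three for controls and an undifferentiated well for comparison.

Rinse with calcium-free PBS, add 0.5 to 1 mL Accutase per well and incubate at 37 °C for 5 to 15 minutes, until tapping releases the cells. Add 2 mL buffer (PBS with 1% BSA and 2 mM EDTA) and transfer to polypropylene tubes with a wide-bore tip. Spin at 150 to 200 × g for five minutes with a low brake. Draw off the liquid between the pellet and any floating layer, leaving about 100 µL.

Stain 100,000 to 200,000 cells with APC anti-human CD36, starting at the supplier's recommended amount and titrating when you can. After 30 minutes at 4 °C in the dark, wash twice with 2 mL buffer in the same way. Bring to 300 µL with PBS containing BODIPY 493/503 at about 0.5 µg/mL, leave for 15 minutes and add DAPI to mark dead cells. Prepare unstained and single-color controls, plus a tube of differentiated cells with everything except anti-CD36 to set your gate.

Pass the cells through 100 µm mesh and run within an hour at a low to medium rate, flicking each tube just before loading. Lower the scatter gains to keep the adipocytes on scale, as their side scatter is high. Gate on DAPI-negative, BODIPY-positive singlets and report median CD36 intensity and percent positive. Free droplets also take up BODIPY, so if they are plentiful, use Hoechst 33342 to select nucleated events and swap DAPI for a near-infrared viability dye.

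Do a practice well first, and look at 10 µL of the final suspension under the microscope. The proportion of cells with droplets should resemble what you saw in the well.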